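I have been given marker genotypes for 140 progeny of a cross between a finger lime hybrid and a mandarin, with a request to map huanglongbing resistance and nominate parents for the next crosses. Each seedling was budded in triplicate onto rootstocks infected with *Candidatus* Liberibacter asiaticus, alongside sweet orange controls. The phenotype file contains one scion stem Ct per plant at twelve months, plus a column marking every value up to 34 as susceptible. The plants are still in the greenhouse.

The map will depend on that susceptible column, and I can't trust it yet. On infected roots, a scion may carry bacterial DNA all the way to its tip while its leaves remain negative and its budwood infects nothing. Most likely the rootstock exports cells that qPCR detects, dead or alive. Mislabeling those progeny would weaken a real resistance locus and exclude good parents. I might even map how readily bacteria cross a graft. Using Ct as a continuous trait or tightening the cutoff won't cure this, since such stems occasionally read like sweet orange.

So the phenotypes have to be rebuilt first, with controls included throughout.

1. I'll relabel stem-positive plants as unresolved and request rootstock tests. Only plants with confirmed infected rootstocks, at Ct 34 or below, count as challenged.
2. I'll arrange repeated sampling of midribs and young flush, preferably for two years. Ct up to 34 is positive, 34–36 is suspect, and anything higher is negative. These data will do the most to repair the map.
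3. For progeny with negative leaves, I'll have two 3–5 cm lengths of apical budwood grafted promptly onto healthy sweet orange, with part of each tested. Recipients will be tip-pruned after three months and leaf-tested at 12 and 24 months.
4. Once possible parents are safely propagated, we'll cut scions back to 5 cm above the union and test leaves 30 days later, because resprouting draws bacteria up.
5. I'll code reproducible leaf infection or control-like transmission as susceptible. Negative leaves, regrowth, and recipients, alongside positive controls, will be coded as apparently resistant. Failed grafts and plants lost to rootstock decline before scoring will be missing.

Then I'll map those calls, keeping stem Ct as a separate trait. Parents will come from the apparently resistant group, with most confidence in those whose apical stems are also negative. This scoring has been checked on few genotypes, so I'll watch whether the three tests agree in our family. The parents will still need field evaluation.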